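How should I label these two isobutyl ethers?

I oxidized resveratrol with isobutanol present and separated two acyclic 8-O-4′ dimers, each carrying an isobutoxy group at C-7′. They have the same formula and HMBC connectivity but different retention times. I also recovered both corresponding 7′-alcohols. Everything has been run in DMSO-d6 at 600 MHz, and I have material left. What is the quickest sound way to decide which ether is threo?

The standard advice is that a large H-7′/H-8′ coupling means threo and a small one means erythro, but for these dimers the gap essentially disappears in DMSO-d6. You might hope that ethers would escape the problem, having no 7′-hydroxyl for the solvent to bind. They are just as indistinguishable, and ROE correlations won't rescue you.

Overlay the two ethers' carbon spectra, acquired under matching conditions. The probable threo compound has both C-7′ and C-8′ downfield of its partner's, typically by 0.5–1 ppm. Identify those signals through HSQC and HMBC. In your ethers, C-7′ should be around 84 ppm and C-8′ around 82 ppm, the opposite order to the alcohols. Only compare ether with ether.

Then rank your two alcohols the same way and take them into acetone-d6. The one with the downfield carbons should have the wider H-8′ doublet, roughly 7 Hz against slightly below 6 Hz. Agreement supports using the carbon criterion in your series. You can try the ethers in acetone too, but that is untested. The approach lacks crystallographic confirmation, so report any conflict and leave those assignments tentative.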